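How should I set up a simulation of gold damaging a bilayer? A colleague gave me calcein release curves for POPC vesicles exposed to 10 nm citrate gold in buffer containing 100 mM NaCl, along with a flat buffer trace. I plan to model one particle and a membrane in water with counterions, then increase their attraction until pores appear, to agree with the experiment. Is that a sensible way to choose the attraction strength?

**Best answer:** You could end up tuning the model to do something the real system does not. Your box has no added salt, and under those conditions citrate gold binds and bends phosphocholine bilayers with negligible leakage. Your target curves come from saline, where it does cause leakage. The flat trace cannot show whether release needs gold and NaCl together.

Ask your colleague for a better target first. One vesicle batch should be run with and without gold in both NaCl and sucrose, at the same buffer, pH and particle-to-lipid ratio. Both media should match the measured osmolarity inside the vesicles. After Triton lysis, percentage release is 100 × (F − Fblank)/(FTriton − Fblank), with a separate blank for each medium.

If release requires NaCl, your low-salt membrane should remain sealed. Constrain the attraction with separate binding evidence, such as wrapping seen by electron microscopy.

Avoid building in an explanation, too. Ions might stiffen the bilayer, but that is unproven, and aggregation might contribute. Light scattering in each medium will help you judge whether a single particle is even the right model.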